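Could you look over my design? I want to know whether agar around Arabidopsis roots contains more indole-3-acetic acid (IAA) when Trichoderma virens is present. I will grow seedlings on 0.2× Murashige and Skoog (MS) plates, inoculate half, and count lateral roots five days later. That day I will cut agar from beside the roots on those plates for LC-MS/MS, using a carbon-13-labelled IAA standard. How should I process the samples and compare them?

Your design will answer the question. IAA results become misleading when they come from one medium and are used to explain plants on another. Some Trichoderma strains give IAA in potato dextrose broth with tryptophan, yet none detectable in liquid 0.2× MS. You are analysing the agar your seedlings grow on, by mass spectrometry, so a comparison of broths would add nothing here.

1. Prepare plates with seedlings and fungus, seedlings alone, fungus alone and neither. These show what each partner contributes separately and what background the medium gives.
2. Pour them from one batch, randomise their positions and repeat the experiment on separate dates. The plate is your replicate.
3. Photograph the roots, then cut agar at a fixed distance from them, avoiding root tissue. Sample matching positions on plates without plants.
4. Weigh each piece, add a known amount of labelled standard and freeze it in the dark. Adding the standard now corrects for later losses.
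5. Extract all samples with your facility's validated procedure, keeping them cold and shaded. Include blank agar spiked with known amounts of IAA to establish recovery and the quantification limit.
6. Inject samples in random order with calibration standards and solvent blanks. Identify IAA by retention time and the ratio of two fragment ions.
7. Convert the ratio of unlabelled to labelled peak area into an amount using the calibration curve, and divide by agar mass. Report anything under the quantification limit as below that limit.
8. Compare inoculated with uninoculated seedling plates, allowing for date, and give the difference with a confidence interval. Analyse lateral root counts in the same way.

Describe the outcome as IAA in the co-culture agar, since both partners can contribute to it. Book the instrument and run the experiment as planned.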